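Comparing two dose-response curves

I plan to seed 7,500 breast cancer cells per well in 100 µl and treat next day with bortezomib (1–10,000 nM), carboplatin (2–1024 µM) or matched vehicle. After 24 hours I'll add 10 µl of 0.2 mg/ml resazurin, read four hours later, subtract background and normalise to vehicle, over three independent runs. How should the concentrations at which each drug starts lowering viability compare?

Living cells reduce resazurin to fluorescent resorufin, so the signal follows their number and metabolic activity. A drug could distort this by reducing the dye itself, as thiols and ascorbate do, but neither bortezomib nor carboplatin is an effective reductant under culture conditions. Direct reaction is not a realistic threat to a comparison spanning orders of magnitude.

Bortezomib inhibits the proteasome at nanomolar concentrations and stresses cells within hours. Carboplatin must first lose its slowly displaced dicarboxylate ligand and form DNA adducts, whose consequences largely emerge over subsequent cell cycles, so a 24-hour exposure captures little of its eventual effect.

Bortezomib should therefore start lowering viability at a far lower concentration. As rough estimates, depending on the cell line, expect its curve to begin falling at around 10–100 nM and carboplatin's at around 100 µM to several hundred µM, a gap of about a thousandfold to ten-thousandfold or more. At this early reading, bortezomib may plateau well above zero, and carboplatin may decline only over the top few doses.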